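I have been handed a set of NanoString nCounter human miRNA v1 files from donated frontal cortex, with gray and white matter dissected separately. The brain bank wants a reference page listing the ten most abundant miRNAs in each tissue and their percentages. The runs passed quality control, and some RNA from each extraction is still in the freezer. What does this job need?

Before I sort anything, I should write down what cortex ought to contain. That includes miR-124, which the v1 kit can miss even when it is plentiful. Validating my top ten would never expose that, so I will check my expectations against the probe list and unfiltered counts.

I will order qPCR on the stored RNA for miR-124 and any other expected species near background. I also need at least two anchors that both platforms measure well. Perhaps miR-9 and let-7a will do, provided their gray-to-white fold changes agree between platforms.

For each extraction and anchor, I will multiply the anchor's positive-control-normalized count by 2^(Cq of anchor − Cq of target). The average replaces the failed reading, and then I redo every total, percentage and rank. That step matters most, because omitting half the pool would double every other percentage. If a target proves scarce or properly counted, its reading stays.

The page will mark substitutions as approximate and qPCR-derived, with the spread between anchors. Evidence for this kit's gap is limited, but running synthetic miR-124 on it would test it directly.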